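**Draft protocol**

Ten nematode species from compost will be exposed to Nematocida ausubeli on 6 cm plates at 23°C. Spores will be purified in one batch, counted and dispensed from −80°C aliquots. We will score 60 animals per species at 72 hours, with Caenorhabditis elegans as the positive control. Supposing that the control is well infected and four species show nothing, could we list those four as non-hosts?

**Comments**

The conclusion concerns a natural material, but the test uses a preserved one. Heat and cold can strip out sensitive activities while leaving the bulk looking normal. Mosquito blood meals made with heated plasma, for example, fail to provoke the rise in a resident bacterium's transcripts that unheated meals produce.

Your aliquots are the processed meal, and the four species may be the missed response. Any error would make the host range too narrow.

Spores kept at −80°C can lose the ability to infect a marginal host, even if a permissive control passes. This is known from just one pairing, but the precaution is cheap.

1. Maintain the parasite in live cultures, and have larvae ready on purification day.
2. Purify, filter, count and plate that day, without freezing, using equal doses across species.
3. Accept positives from frozen spores, but repeat every negative this way, rechecking at 120 hours before reporting no infection detected.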